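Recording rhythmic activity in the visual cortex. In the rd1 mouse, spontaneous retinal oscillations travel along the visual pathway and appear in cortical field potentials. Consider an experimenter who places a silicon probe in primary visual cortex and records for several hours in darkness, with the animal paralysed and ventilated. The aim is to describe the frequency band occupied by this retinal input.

A cortical electrode inherits whatever the anaesthetic does to the retina. Urethane is customary for lengthy acute work, but it slows the rd1 oscillator to about 7-8 Hz and narrows the retinal peak to roughly 1 Hz. Moving the electrode downstream cannot undo this. With ketamine/xylazine, the retinal peak spans about 5 Hz and lies at 10-15 Hz, the frequency seen in isolated retina. Neither paralysis nor ventilation produces the slowing.

Induce with 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally. Give 10% ketamine supplements before the hour is out, on a schedule established in unparalysed mice. Paralyse only after securing surgical anaesthesia and ventilation, and monitor heart rate throughout. Omit diazepam, which almost erases the rhythm, and distrust isoflurane and barbiturates.

Record from the cornea simultaneously, because cortex has rhythms of its own. At each site, average spectra from five-second epochs and fit log power with an aperiodic background plus Gaussians. Report each mean and a width of 2.355 standard deviations.

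These expectations rest on few animals, none awake, so verify them in your preparation.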